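Can a transporter work and still fail its test? Yeast stripped of their phosphate transporters may not grow when given a weak replacement, probably because growth requires it to meet all their needs. With a supplementary phosphorus source, its contribution can show. In general, an assay overlooks whatever falls short of its additional demands.

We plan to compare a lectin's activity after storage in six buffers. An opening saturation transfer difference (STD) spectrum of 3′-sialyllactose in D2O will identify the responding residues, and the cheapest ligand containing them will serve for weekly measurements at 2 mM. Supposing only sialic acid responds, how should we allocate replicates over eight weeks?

The whole schedule depends on a reagent simplified because parts of it gave no response. Parts that work without satisfying the detector get removed that way.

| | Yeast | Lectin |
|---|---|---|
| Contribution | Some uptake | Galactose contact |
| Condition for seeing it | Enough for growth | A resolved, nonexchangeable proton within about 5 Å |
| Mistake | Rejecting a transporter | Deleting a needed sugar |

If that deletion raised Kd from 5 to 50 mM, occupancy would drop from 29% to 4%. Every buffer could look useless, however many replicates we ran.

A spectrum showing only sialic acid doesn't establish that it binds unassisted. The check here is to alter the ligand, since there is no supplement to add. Reserve the first session for fresh lectin at 40 µM with the parent, 6′-sialyllactose and sialic acid's α-methyl glycoside, each at 2 mM with 2 s saturation. Adopt the glycoside only if it binds clearly. Otherwise keep the trisaccharide, and set replicate numbers from the scatter of its signal.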